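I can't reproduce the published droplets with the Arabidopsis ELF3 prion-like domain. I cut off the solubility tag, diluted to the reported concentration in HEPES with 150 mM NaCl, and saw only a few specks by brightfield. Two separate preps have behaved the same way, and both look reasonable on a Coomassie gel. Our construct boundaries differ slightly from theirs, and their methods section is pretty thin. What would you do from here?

My best bet is that the sample is too cold, since ELF3 condenses on warming. Take a fresh aliquot from ice through 22, 30 and 37 °C, following turbidity and imaging while warm. Clouding that clears on cooling is what you want.

Next, screen pH 6.5 to 8 against 50 to 300 mM NaCl, at up to four times the reported protein concentration. Dialyse out leftover glycerol or urea, confirm complete cleavage, and measure soluble protein after a cold spin. A large loss suggests the specks are aggregates, so cleave in the imaging well instead. Focus on the glass, where droplets settle. Seal any clear wells and look again the next day, since some prion-like domains take hours to form droplets after cleavage.

If that fails, make their exact construct, including polyQ length and any fluorescent tag, since both can shift the threshold, and ask the authors for their protocol.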